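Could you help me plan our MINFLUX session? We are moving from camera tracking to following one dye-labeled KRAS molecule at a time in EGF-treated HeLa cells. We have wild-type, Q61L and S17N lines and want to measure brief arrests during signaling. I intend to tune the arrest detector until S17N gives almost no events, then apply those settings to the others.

That tuning could erase real arrests. On any instrument, KRAS halts on slow partners upstream as well as downstream. Expect stimulated SOS1 to be trapped around twice as much as BRAF, so S17N, which grips SOS1, may arrest even more than Q61L. Set thresholds from localization precision, and use EGFR-inhibited wild-type as your low reference. Track SOS1 and BRAF too, then estimate arrest as Σ pᵢfᵢ, each state's occupancy times its trapped fraction. Evidence across labs is mixed, so check that your cells recruit SOS1 and that depleting it frees S17N.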